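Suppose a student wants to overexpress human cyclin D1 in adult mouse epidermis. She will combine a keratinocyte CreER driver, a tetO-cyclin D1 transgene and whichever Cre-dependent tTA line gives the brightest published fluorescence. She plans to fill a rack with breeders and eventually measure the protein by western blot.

**Does bright fluorescence establish that her mice will make cyclin D1?**
No. A tTA converter can perform well with a reporter yet give no detectable protein from another responder.

**What should she do first?**
She should breed a few triple transgenics and blot epidermis from about four induced and four uninduced mice for the human protein, beside positive and nontransgenic lysates.

**When should she fill the rack?**
She should expand once that complete cross makes enough cyclin D1, and makes the human protein only after induction.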